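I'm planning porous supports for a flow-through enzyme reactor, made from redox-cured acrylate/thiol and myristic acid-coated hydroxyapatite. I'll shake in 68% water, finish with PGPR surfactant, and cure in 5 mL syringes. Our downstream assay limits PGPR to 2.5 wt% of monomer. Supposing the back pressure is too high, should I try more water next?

Best answer: Look first at when your second stabilizer arrives. Every droplet already wears a particle coat by then, and a small dose of anything added afterwards probably reaches little of the interface. If the hydroxyapatite keeps PGPR out, the foam can cure with closed pores. You would blame insufficient pore volume when the trouble was missing connections.

Keep the composition and change the order. Thin the PGPR with its own weight of your thiol, and add it between the second and third of three water portions. The final portion is thought to create fresh surface for it to occupy. Don't move it to the very start, which can destabilize the emulsion, and keep shaking, since a centrifugal mixer may fail here.

This hasn't worked in every lab. Make all three timings at 2.5%, and inspect fractured pieces by electron microscopy for windows before loading any enzyme.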